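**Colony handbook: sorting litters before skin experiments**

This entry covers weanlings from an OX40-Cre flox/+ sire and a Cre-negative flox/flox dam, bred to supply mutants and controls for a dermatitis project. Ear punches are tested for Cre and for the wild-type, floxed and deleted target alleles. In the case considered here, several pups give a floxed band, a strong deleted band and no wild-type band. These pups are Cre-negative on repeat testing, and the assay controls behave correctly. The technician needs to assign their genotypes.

The deciding detail is that these pups carry no Cre. In Cre-positive animals, the OX40 knock-in recombines extensively in epidermis and hair follicles, so an ear punch can give a strong deleted band without any inherited deletion. Those animals need a check in unrecombined cells, such as sorted B cells. Here the keratinocytes have no recombinase, and the ordinary interpretation stands.

1. Record the pups as flox/deleted. The dam supplied the intact floxed allele, and the deleted one came from the sire, since this driver often recombines in the male germline.
2. Accept the ear result without sorting cells. Epidermal Cre activity cannot produce a band in a mouse that lacks Cre.
3. Remove these pups from the flox/flox control group. Every cell lacks one copy of the gene, which could alter the baseline.
4. Keep them out of routine breeding, because they will pass the deletion to about half their offspring.
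5. Set up replacement pairs in which the mother carries a single Cre copy. This avoids the frequent recombination that occurs in sires.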